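An electrophysiologist would naturally assume that a tiny tag leaves an ion pump working. Yet some light-driven pumps tested in frog eggs fall silent with either a fluorescent protein or a short tag on their C terminus, possibly through obstruction or poor delivery to the membrane.

A microscopist might likewise assume that a tag shared by mutant and control cancels out. In fission yeast, however, tagged Bgs1, a wall-building enzyme, partly repairs division in cells lacking the anchoring protein Pxl1, and so understates their defect. In each case the label changes function, and neither smallness nor matching prevents it.

Consider a worked case.

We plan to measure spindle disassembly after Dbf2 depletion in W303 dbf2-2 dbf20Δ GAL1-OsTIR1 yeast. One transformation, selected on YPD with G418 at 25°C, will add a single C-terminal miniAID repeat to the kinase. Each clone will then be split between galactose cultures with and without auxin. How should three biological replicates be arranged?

Replication presupposes that a mutant protein, alone in an essential role, tolerates a fusion. But a fusion can disrupt interactions, and its effect may grow when another defect is present. Like the pump, Dbf2-2 probably loses function; like Bgs1, it is tagged in a sensitised background, although here the result is death. Three colonies from this plate would be suspected mistargeting events or suppressors, and not replicates of the intended strain.

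Both one and three repeats are lethal in these cells without auxin or galactose, so replication must begin with a different parent. Introduce and sequence CDC14-TAB6-1, a dominant bypass acting downstream of Dbf2. Then add 3×miniAID at 25°C and keep three independent clones that retain the dbf2-2 mutations. Verify at 30°C that each grows on galactose but stops when 0.1–0.25 mM auxin is included. Use these as the replicates, with the bypass in all controls.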